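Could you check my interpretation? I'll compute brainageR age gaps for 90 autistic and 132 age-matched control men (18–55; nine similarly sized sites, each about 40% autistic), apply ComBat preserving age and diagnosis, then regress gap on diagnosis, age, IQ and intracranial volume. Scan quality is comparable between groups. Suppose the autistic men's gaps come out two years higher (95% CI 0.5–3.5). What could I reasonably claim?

I first wonder whether ComBat has enough to work with. Each site contributes about 25 men, roughly ten autistic and fifteen controls, which is reasonable for estimating site shifts. Preserving diagnosis can inflate confidence when diagnosis and site are entangled, but nearly identical proportions leave little room for that here.

Next I consider the tendency of brain age models to overestimate young ages and underestimate older ones. With a rough bias of 0.2 years per year, I would need a ten-year age mismatch to manufacture this result. Matching and age adjustment deal with that, and comparable scan quality makes motion an unlikely substitute explanation.

The interval implies a standard error near 0.77 years and residual scatter of roughly 5.6 years, so I get a difference of about a third of a standard deviation, with extensive overlap.

I would claim that these autistic men's brains appear modestly older to brainageR, by about two years on average (95% CI 0.5–3.5), after accounting for site, age, IQ and intracranial volume. I would describe this as a structural association. Showing faster ageing would require longitudinal scans, because a stable developmental difference could give the same gap.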